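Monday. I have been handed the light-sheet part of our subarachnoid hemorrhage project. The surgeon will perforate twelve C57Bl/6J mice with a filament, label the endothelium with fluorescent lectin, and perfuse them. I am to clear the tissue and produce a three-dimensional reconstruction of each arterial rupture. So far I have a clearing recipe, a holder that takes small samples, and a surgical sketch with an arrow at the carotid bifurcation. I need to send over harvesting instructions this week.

I can only reconstruct what reaches the holder, so I should question that arrow first. In this strain the filament seems mostly to pierce the internal carotid soon after it enters the skull, short of the bifurcation. There is a sharp bend there, which a stiff tip probably fails to follow. A neat block around the arrow could give me beautiful images of unbroken artery in most of the mice.

So my key instruction is to divide the carotid, while looking at it, level with the inner mouth of the carotid canal. The rupture may be very near that opening. Because the site differs between mice, I also want everything through the bifurcation, with a stub of middle cerebral artery and the first stretch of anterior cerebral artery. I will have the skull bases saved too.

How sure am I? The location rests on limited work, largely in dead young females, and the bend is an unproven explanation. Strain and filament thickness may both matter. I had better look for myself before the twelve are operated on.

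I will ask for a few freshly killed mice from our colony and use our usual filament. We will push it about 2 mm beyond resistance and leave it in, or I will never spot the hole. I cannot treat resistance as a position marker, since the bend may cause it and sometimes there is none. I will cut along the skull's sides from the foramen magnum, lift the calvarium, and nudge the cerebellum until the brain separates from the base. Then I can track the filament from the canal, draw its exit, and snip it before the brain comes out.

For the real samples, I will read the optical sections from the proximal end, looking for a gap flanked by sound vessel. A missing gap, or one running off the edge, sends me to the saved stump. If that becomes common, I will consider decalcifying the bone with the artery attached.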